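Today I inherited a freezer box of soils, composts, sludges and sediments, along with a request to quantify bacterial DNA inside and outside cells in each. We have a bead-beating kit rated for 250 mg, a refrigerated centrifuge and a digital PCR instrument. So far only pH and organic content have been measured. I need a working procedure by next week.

I should separate cells first, then let whole-cell spikes decide, matrix by matrix, whether the solids go back in. Lysing everything sounds thorough, but even a normal load can forfeit more DNA than its attached cells provide. Returning solids tends to help with soil, compost and sludge, yet can leave sediment recovery under 1%.

For sediment, my starting mix is 200 mg of sample, 50 mg of acid-washed polyvinylpolypyrrolidone and 800 µL of 0.12 M sodium phosphate, pH 8. It gets two gentle 5-minute mixes with chilling between, then 10 minutes at 500×g and 4 °C. Two further 400 µL washes are spun likewise. The pooled supernatants get 30 minutes at 10,000×g and 4 °C. I purify extracellular DNA from the liquid without lysis and bead-beat the pellet alone in lysis buffer.

The other materials get 5-minute washes in phosphate-buffered saline, first with 5 mM EDTA, then with 0.125% trypsin followed by its inhibitor. The spins are unchanged, but I lyse solids and cells together.

These defaults rest on little sediment data, and experience elsewhere is mixed. To check them, I'll spike replicates with about 10^7 copies each of distinguishable gram-positive cells, gram-negative cells and free DNA. After 15 minutes, I'll fractionate and extract pellet, solids and their combination, holding buffers constant. Digital PCR of unique single-copy targets, with dilutions to expose inhibition, gives:

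Percent recovery = 100 × copies per µL of eluate × µL eluted ÷ copies added.

Wherever adding solids lowers recovery, I'll drop them or process them apart. I'll choose elution volumes and dilutions from the same data, and assay all spikes in both fractions, since neither is guaranteed pure. Native cells probably cling harder than spikes, so native 16S yields and profiles need comparing too. Pellet-only extracts won't serve for eukaryotes, because the slow spin removes larger cells.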